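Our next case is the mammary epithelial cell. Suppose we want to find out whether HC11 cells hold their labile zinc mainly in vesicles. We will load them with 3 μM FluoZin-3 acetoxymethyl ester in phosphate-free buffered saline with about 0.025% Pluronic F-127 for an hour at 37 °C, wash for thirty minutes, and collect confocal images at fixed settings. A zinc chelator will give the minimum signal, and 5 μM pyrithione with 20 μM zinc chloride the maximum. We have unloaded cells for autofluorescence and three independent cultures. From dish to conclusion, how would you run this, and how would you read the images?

I first ask what differs between a vesicle and the cytosol besides zinc. The main answer is dye concentration. FluoZin-3 ester can be cleaved and trapped in the cytosol and several kinds of vesicle, in proportions that vary between cells. Severalfold differences are plausible, enough to create or hide a punctate pattern. Fixed settings and unloaded cells cannot correct this, and neither can whole-cell calibration.

Pluronic could shift that distribution by delivering more dispersed ester to the cytosol. At 0.025% I would not expect membrane damage, but I cannot assume that its effect on loading cancels between compartments. Omitting it would not guarantee vesicle-specific loading either.

The calibration also differs by location. Pyrithione may not saturate every vesicle, and acidity can alter the dye's response. With a dissociation constant of roughly 15 nM, the dye is mostly unbound in cytosol, so even a dim cytosol may contain plenty of it.

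I would load with and without Pluronic, include a spectrally separate lysosomal marker, and image the same cells at rest, after chelator and, following washout, at the zinc maximum without saturating the detector. I would calculate (F − Fmin)/(Fmax − Fmin) separately for puncta and cytosol, using single optical sections.

I expect a variable mixture of diffuse and punctate fluorescence, which cannot itself show where most zinc lies. Consistently higher occupancy in puncta would support a higher free zinc concentration in those vesicles. Saying that they hold most of the labile zinc would also require compartment volumes and buffering capacities, ideally with targeted sensors confirming the concentrations.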